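A treatment can change a measurement by acting on the steps that produce the signal. Resazurin, for example, estimates cell number through metabolic conversion to a fluorescent product. In hormone-deprived prostate cancer monolayers, anti-androgens apparently speed conversion per cell, so fluorescence can climb without any growth.

The error can also run downward. The abundance of an introduced protein reveals its degradation only while synthesis is steady. Extended, high-dose MG132 blocks degradation, but can also diminish the protein's messenger RNA, for reasons still unexplained, and the expected increase becomes a decrease.

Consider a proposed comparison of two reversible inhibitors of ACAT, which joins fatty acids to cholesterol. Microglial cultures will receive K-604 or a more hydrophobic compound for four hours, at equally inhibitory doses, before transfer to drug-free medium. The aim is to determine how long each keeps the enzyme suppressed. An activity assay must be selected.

Product formation in a cell reflects substrate supply as well as active enzyme, so a drug that alters the first will be misread as altering the second. Local cholesterol here corresponds to conversion per cell, or to messenger RNA. It rises quickly while ACAT is blocked. As inhibition lifts, an intact-cell oleate pulse therefore exceeds vehicle, making a drug seem shorter-acting than it is.

This variable can be fixed experimentally. Cells are solubilized in 2.5% CHAPS with 1 M KCl, and 10 µL is added to 100 µL of micelles containing 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. Ester formation from labeled oleoyl-CoA is measured over ten minutes at 37°C, against time-matched vehicle. K-604 inhibition is retained through these steps. Dilution might weaken the second compound's effect, so confirm dose-dependent inhibition in lysates of unwashed cells before comparing the recovery curves.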